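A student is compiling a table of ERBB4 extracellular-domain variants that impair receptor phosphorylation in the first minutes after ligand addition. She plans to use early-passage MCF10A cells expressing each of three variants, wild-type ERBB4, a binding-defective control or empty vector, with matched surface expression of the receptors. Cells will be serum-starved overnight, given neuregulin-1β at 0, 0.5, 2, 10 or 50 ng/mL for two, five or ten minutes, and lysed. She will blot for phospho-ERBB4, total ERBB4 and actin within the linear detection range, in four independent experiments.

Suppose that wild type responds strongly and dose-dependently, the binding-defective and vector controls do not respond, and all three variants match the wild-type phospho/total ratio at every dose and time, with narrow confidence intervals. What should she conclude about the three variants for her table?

A variant can look normal despite a real defect if something in the assay compensates for it or hides it, so a negative result deserves a check of how that could happen here.

One possibility is that a weak receptor reaches the membrane in greater amounts than wild type, making up in numbers what it lacks in function. The phospho/total ratio alone would not settle this, because total ERBB4 includes receptor inside the cell. However, she has matched surface expression, so the ligand meets comparable numbers of receptors in each line.

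A subtler possibility comes from the cells themselves. MCF10A cells have their own ERBB3, which binds neuregulin and signals with ERBB2. These receptors might phosphorylate an ERBB4 variant that cannot bind ligand, or produce a band of similar size that the phospho-antibody also recognizes. But rescue of that kind should also appear in the binding-defective control, and a cross-reacting band should appear with empty vector. Neither responds, so the signal can reasonably be attributed to ligand binding by the introduced ERBB4.

Saturation could also conceal a defect. Abundant ligand can fill a receptor with reduced affinity, a late sample can let a slow receptor catch up, and an overloaded blot can flatten real differences. Here the wild-type response rises with dose, and the variants match it along that rise, as early as two minutes, within the linear detection range. Nor is noise a plausible hiding place. Narrow confidence intervals from four independent experiments mean that any remaining difference is small, which says much more than a failure to reach significance.

The variants might still affect trafficking, responses to other ligands or signaling hours later. Her table, though, concerns phosphorylation in the first minutes, and she has measured that directly.

She can therefore conclude with good confidence that none of the three belongs among the impairing variants. She should record each as showing wild-type early phosphorylation in response to neuregulin-1β in MCF10A cells at matched surface expression, over the doses and times tested.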